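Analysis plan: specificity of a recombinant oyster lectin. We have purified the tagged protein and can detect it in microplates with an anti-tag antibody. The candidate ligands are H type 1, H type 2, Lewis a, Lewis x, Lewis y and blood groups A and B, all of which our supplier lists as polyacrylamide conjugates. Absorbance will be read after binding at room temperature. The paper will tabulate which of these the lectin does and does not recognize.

Each candidate will be tested on both polyacrylamide and human serum albumin. A uniform panel could make specificity look too narrow, because a glycan that binds on one carrier can appear negative on another.

We will record structures, spacers and loadings, choosing products with the precursor chain where possible. Both forms and their glycan-free carriers will be coated side by side at about 10 µg/ml. Antibody staining will verify coating, although it cannot establish that the lectin has access. Titrations will run at room temperature and 4°C, with matching carrier signals subtracted and glycans compared only within a carrier.

Positives will be confirmed by preincubation with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate. Phenotyped secretor and nonsecretor saliva will provide corroboration.

Reproducible, specific signal on either carrier will count as binding, with carrier and temperature stated. Disagreements will be shown unaveraged as presentation-dependent. "No detectable binding" will require failure on both carriers at both temperatures with working controls. Negatives obtained on only one carrier, or contradicted by saliva, will remain unresolved.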